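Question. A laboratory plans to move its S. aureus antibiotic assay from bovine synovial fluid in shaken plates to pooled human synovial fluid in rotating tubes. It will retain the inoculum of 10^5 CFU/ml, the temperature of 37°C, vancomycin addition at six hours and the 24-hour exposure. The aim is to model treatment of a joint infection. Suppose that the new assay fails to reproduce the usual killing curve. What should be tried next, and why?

Model answer. The protocol keeps a fixed interval while altering the conditions that drive change during that interval. Particles gather at rates that depend on their surroundings and on mixing, so equal times need not yield equal structures.

In shaken bovine fluid, S. aureus can form 5–30 µm aggregates in about six hours and visible clumps by about nine. Findings elsewhere are mixed, and some setups produce clumps within one or two hours. It is therefore reasonable to suspect that the tubes present a different size to the drug. Killing might shift either way, and the laboratory could wrongly conclude that human fluid alters vancomycin's activity directly.

The next experiment should be a drug-free time course in the new tubes, with the intended isolate and fluid pool, alongside the original plates. Whole cultures should be inspected for clumps, and SYTO 9-stained aggregates measured by confocal microscopy from the first hour to beyond the sixth. Each system should then be dosed when most cells lie in 5–30 µm aggregates and no clumps are visible, with viable loads checked at that point. If size explains the discrepancy, the curves should move closer together. The time must be chosen from the images, since adjusting it until the curves agree would assume the answer. Because infected joints also contain visible clumps, further cultures should be dosed at that stage before any general statement about efficacy is made.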